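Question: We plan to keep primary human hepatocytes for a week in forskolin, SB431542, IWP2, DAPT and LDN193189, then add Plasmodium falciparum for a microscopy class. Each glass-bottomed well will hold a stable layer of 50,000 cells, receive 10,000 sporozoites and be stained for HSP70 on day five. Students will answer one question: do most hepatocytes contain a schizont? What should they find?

Best answer: Your medium was designed for the host, while your students will be scoring its guest. A blend that suits one can fail the other, which matters whenever a conclusion depends on how well the guest grows. Here you will probably get fewer, smaller schizonts than in plain B27 medium, for unknown reasons.

Could that change their answer? Each sporozoite makes at most one schizont, and you have one for every five cells. At least four fifths of the hepatocytes will lack a schizont in any medium.

The cocktail does support this parasite poorly, although three of its ingredients help individually, so a growth assay would call for choosing additives singly by parasite readouts. For your question, keep the medium, stain on day five, and expect a clear no.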